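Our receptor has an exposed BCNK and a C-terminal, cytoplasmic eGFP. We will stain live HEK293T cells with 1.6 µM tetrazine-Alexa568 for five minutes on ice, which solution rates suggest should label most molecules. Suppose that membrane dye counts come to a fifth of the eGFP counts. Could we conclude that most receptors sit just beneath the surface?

Truncation at the BCNK codon won't explain it, because truncated chains lack your eGFP.

Your expectation, though, was formed in one environment and applied in another, and such forecasts lean toward their origin. Rules for DNA strand exchange similarly overstate speeds with the synthetic analogue PNA, probably partly because its pairs are harder to break. You would be reading unreacted surface receptors as hidden ones.

On live cells, labeling can surge for a minute or two and then creep, leaving about 20% labeled under your conditions. Not every lab sees this, so test it. Don't push for saturation, since heat and time add little and more dye can damage cells. Calibrate both brightnesses, divide eGFP numbers by 0.8, and count surface receptors independently with a saturating 1:1 fluorescent ligand, titrated on your mutant. If ligand matches eGFP, the shortfall is in labeling.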